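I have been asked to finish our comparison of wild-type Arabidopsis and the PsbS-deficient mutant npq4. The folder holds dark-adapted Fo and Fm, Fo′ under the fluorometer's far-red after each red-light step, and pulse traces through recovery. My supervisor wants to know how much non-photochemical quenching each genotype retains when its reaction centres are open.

Ordinarily I would compare Fo and Fo′ directly, but built-in far-red can strengthen the measuring beam, inflating Fo′ and masking the mutant's remaining quenching. I'll measure an inert fluorescent standard's far-red on/off ratio and divide the far-red readings by it. After subtracting photosystem I throughout (trying around 30% of Fo), I'll calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

Then I'll regress Fm/F′ − 1 on Fm/Fm′ − 1 per leaf, taking F′ just before each pulse with centres reopened. These nearly simultaneous pairs give a slope that should match my open-to-closed ratio.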